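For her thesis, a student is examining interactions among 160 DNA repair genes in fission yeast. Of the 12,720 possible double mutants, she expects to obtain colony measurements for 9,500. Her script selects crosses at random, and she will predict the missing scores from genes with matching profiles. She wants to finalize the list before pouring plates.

1. When does scattering crosses become a poor choice?

It can lose to a random panel crossed against everything when at least half the pairs go unmeasured. The likely cause is that shared partners, needed for matching genes, dwindle with coverage squared.

2. Does that apply here?

No. Her coverage is 75%, comfortably above the approximate 60% guideline, and two genes share about 160 × 0.75² = 90 partners.

3. How should she proceed?

She should keep her random list. Since reports on these designs disagree, she should also check predictions against scores withheld from the entire analysis.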